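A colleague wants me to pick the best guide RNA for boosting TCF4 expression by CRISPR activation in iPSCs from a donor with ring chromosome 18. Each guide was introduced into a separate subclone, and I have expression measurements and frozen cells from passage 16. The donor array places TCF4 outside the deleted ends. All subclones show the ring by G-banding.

A guide could look weak simply because its subclone has lost a copy of TCF4. Rings can shed large segments in iPSCs while still appearing in every metaphase, so the donor array and banding together cannot establish two copies.

Before ranking anything, I will run SNP arrays on each subclone's passage 16 cells. The log2 ratio L across TCF4 gives mean copies as 2 × 2^L, calibrated against known regions. Two copies with chromosome-wide homozygosity would flag ring replacement. I will compare guides only among subclones with matching profiles and retest the others.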